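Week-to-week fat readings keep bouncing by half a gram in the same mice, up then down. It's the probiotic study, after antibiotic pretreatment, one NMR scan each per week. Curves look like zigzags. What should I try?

Start by plotting every mouse against scan date. My best bet is variation between scanning sessions, since half a gram is more than a well-behaved NMR should give on repeat readings.

If the mice rise and fall together, check the instrument and routine. Run the calibration check and a sealed oil standard each session, and keep the room temperature steady. If the oil reading wanders too, recalibrate or arrange a service. If it holds, standardise the time of day and scan before gavage, fasting or cage changes. Fortnightly cage cleaning is worth checking against the zigzag.

If mice bounce independently, suspect movement or positioning. Scan five mice three times each, reloading between scans. Differences approaching 0.5 g point to technique, so use a correctly sized, clean, dry holder with a consistent plunger position. Then average duplicates, adding a third when they differ by more than about 0.2 g.

If repeats agree and body weight moves with fat, the changes may be real. Look for faulty bottles, empty hoppers or fighting, particularly when cagemates move together.

If these checks find nothing, consider the caecum. NMR can variably read the contents of an enlarged germ-free caecum as fat, and might do so after antibiotics. Weigh the caeca at the cull and, if they are still enlarged, rely on fat depots dissected blind to group.

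Your existing data are probably usable if the groups were scanned together, though be cautious with scans taken soon after antibiotics. Keep all the points and compare trajectories in a mixed model accounting for session, cage and mouse.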